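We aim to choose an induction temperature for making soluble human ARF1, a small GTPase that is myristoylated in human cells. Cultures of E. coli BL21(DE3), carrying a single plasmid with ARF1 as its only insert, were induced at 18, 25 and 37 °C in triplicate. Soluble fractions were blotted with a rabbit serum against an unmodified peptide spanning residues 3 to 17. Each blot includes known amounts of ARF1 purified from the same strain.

**Suitability of the readout.** A serum against an unmodified N-terminal peptide can underreport a protein when Gly2 carries myristate. That modification requires N-myristoyltransferase, which E. coli lacks and this plasmid does not supply. Samples and standards are therefore all unmyristoylated, and band intensity can be read as abundance in the usual way. No second antibody or modified standard is required.

**Quantification.** We will subtract local background from each band and fit a standard curve to the purified ARF1 on the same membrane. Samples outside its linear range will be rerun at a suitable loading. A total-protein stain will be used to check for even transfer. Interpolated amounts will be corrected for dilution and expressed as milligrams of soluble ARF1 per liter of culture.

**Comparison.** We will report each culture's value together with the mean and standard deviation at each temperature. Faint bands will be taken to mean low soluble yield. The temperature with the highest mean will be adopted, with convenience deciding between conditions whose yields are indistinguishable.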